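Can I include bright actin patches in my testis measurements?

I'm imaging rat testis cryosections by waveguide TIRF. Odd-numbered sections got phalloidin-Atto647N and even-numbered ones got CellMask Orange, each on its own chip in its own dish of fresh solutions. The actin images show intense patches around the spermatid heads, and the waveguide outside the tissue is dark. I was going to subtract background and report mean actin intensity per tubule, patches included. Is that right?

Go ahead and measure with the patches included, using unsaturated images taken at the same settings. False actin spots are a concern on waveguides when phalloidin and CellMask are applied to the same section. Yours were on different chips and never shared a solution, so that cause is absent, and Atto647N alone is no reason to distrust the signal. The patches also sit where Sertoli cells form actin-rich junctions with spermatids. Removing them would discard real structure, so ordinary background subtraction and a mean per tubule are appropriate.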